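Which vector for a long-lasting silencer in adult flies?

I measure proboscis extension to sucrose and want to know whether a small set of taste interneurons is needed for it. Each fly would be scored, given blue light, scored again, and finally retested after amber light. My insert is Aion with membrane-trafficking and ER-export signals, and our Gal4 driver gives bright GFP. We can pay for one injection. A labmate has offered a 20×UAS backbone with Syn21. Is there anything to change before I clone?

Best answer: I would switch to a 5×UAS backbone, such as pUAST-attB at attP2, and omit Syn21 as a precaution. Your added signals bring the channel to the surface more efficiently, so you need less of it. Too much can disturb behaviour before any activating light. A fly that already extends poorly to sucrose leaves you little to suppress and has no normal state to return to.

Once you have the line, work in this order:

1. Score dark-reared, retinal-fed flies without blue light, alongside both parental controls and siblings given no retinal. A light effect cannot replace this check, since impaired flies can still show one.
2. If they differ, exclude light leaks and lower expression.
3. If they match, find the dimmest blue exposure that clearly reduces extension.
4. Check duration and immediate amber reset in separate groups.

Move to stronger expression only if dark behaviour is normal and inhibition is inadequate. This problem is known from Aion in a larval nociceptive circuit, so step 1 is how you learn whether it affects adult taste neurons.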